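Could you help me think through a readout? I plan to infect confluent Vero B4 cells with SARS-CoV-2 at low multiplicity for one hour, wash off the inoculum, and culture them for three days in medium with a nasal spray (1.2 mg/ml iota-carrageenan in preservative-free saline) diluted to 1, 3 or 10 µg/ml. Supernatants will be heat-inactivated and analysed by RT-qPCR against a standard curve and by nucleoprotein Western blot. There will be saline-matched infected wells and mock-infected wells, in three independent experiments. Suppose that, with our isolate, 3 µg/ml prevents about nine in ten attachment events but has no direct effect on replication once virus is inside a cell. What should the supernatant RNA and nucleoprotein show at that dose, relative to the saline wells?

I notice that the carrageenan arrives after the inoculum, so the first round of infection should proceed normally. At low multiplicity, though, most three-day output comes from later rounds, and those progeny must attach with the polymer present.

If I imagine getting a misleading result despite clean controls, my first suspect is toxicity, which untreated mock wells would not reveal. It would have to disable much of the monolayer to mimic a large antiviral effect. That is unlikely at 3 µg/ml of a large, poorly cell-permeant polymer that cultures generally tolerate at much higher concentrations, and it conflicts with intracellular replication being unaffected.

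I also wonder about sulfated polysaccharide inhibiting RT-qPCR, which a clean standard curve would miss. Carryover could exaggerate the RNA drop, especially without extraction, but it would not erase the nucleoprotein band. Spiking RNA into treated medium would measure it.

Finally, the saline wells could plateau early while treated wells catch up, helped by cell-to-cell spread. That could narrow the gap, but erasing it would require overcoming a tenfold handicap in each round of cell-free spread, which seems unlikely from a low inoculum.

I therefore expect substantially less supernatant RNA and a much fainter, possibly undetectable, nucleoprotein band at 3 µg/ml. My rough estimate is a tenfold or greater reduction. It need not be exactly 90%, because inhibition compounds across rounds while saturation compresses the difference. First-round output should keep RNA above the mock background.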